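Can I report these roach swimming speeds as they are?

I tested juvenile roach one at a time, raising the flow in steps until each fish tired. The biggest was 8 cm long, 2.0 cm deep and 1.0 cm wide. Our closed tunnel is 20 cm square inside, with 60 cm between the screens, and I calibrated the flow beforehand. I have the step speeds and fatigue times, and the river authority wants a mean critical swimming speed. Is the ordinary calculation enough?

Best answer: Hastily marking your speeds up to allow for the tunnel walls would credit these roach with ability they have not shown.

Walls do matter when a fish fills much of the section. As that fraction approaches the conventional 10% limit, water accelerates around the body and the tail stroke can be restrained. Critical speed may then read a fifth to a quarter low, with little of that restored by the standard correction. This is why it is sensible to stay under 5%, preferably near 2%, with at least four body lengths between the screens.

Your section, however, has an area of 400 cm². Your biggest fish presents π × 2.0 × 1.0 / 4, or about 1.6 cm², which is only 0.4%. It also has seven and a half body lengths to move in.

So yes, use the ordinary calculation. For each fish, take the last completed speed and add the increment multiplied by the fraction of the final step it endured. Report the mean and spread, along with temperature, protocol and dimensions.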